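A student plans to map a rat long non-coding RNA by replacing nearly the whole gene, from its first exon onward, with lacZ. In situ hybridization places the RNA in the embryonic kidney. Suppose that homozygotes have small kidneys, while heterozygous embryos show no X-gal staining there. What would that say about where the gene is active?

**Would blank kidneys mean the gene is silent?**
No. Knockout and reporter can succeed separately. At mouse Hotair, a near-complete exon 1 replacement gives the phenotype without reporting, while a small exon 2 replacement does both.

**Must the rat allele have failed too?**
No, that is a risk to check. Exon 1 replacements stain at many other mouse genes.

**What settles it?**
Stain heterozygotes beside wild-type littermates and a proven lacZ line, and check RNA at the same stage. If RNA is present and controls work, blame the allele and try an exon 2 start first.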